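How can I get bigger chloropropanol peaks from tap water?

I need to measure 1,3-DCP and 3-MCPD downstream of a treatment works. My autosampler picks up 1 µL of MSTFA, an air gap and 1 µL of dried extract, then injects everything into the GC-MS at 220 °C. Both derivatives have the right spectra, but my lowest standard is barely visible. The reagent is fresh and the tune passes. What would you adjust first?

The usual move is to keep the inlet hot, but that probably flushes out MSTFA, which boils near 130 °C, before it has done its job. Try 100 °C instead. Going far colder hampers both reaction and transfer. You will still probably get less than half the signal of a fully derivatized standard. If you can program the inlet, go from 60 to 250 °C at 2 °C/s and stay splitless for 120 seconds to reach roughly half or better. Not every lab sees this benefit, so check raw areas at several temperatures yourself.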